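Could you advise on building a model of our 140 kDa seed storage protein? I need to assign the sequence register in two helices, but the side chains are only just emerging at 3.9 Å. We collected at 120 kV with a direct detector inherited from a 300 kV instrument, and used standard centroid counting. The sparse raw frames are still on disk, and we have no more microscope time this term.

Your best chance of clearer side chains starts in those frames. At your voltage, perhaps a quarter of electrons make large events whose dim fringes, probably caused by backscatter, shift the centroid away from the impact. Choosing the peak pixel helps, and sharing the count across the event helps more.

First, threshold the gain-corrected frames and group adjoining pixels. Using your existing particles and alignments, reconstruct equal numbers of events of each size. Treat as large those sizes where the half-map Fourier shell correlation (FSC) turns sharply worse, probably five pixels upward.

Next, give every pixel in a large event 1/N, where N is its pixel count. Leave smaller events at sub-pixel centroids. As this is established for only one camera model, compare SNR = 2FSC/(1 − FSC) between old and new counting, with all events and alignments fixed.

Then redo motion correction, particle selection and refinement. A small protein may barely improve with its old alignments, yet gain a few tenths of an ångström when realigned. Assign the register from bulky side chains in that map. Chromatic aberration may still limit you, so leave ambiguous stretches unassigned.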